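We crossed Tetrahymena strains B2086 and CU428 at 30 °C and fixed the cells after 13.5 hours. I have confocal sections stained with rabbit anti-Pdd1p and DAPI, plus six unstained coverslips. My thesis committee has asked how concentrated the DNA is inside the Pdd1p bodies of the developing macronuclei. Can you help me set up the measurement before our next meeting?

Stain spare coverslips with a mouse antibody recognizing double-stranded DNA regardless of sequence, alongside your existing labels. These bodies appear depleted by DAPI but are intensely antibody-positive, and they probably concentrate DNA. The discrepancy remains unexplained, so swapping dyes may preserve it.

Using Pdd1p outlines, compute (body − background) / (nucleoplasm − background) from mean intensities. Expect the antibody to exceed 1 and DAPI to fall below it. Present both as relative staining, since the evidence is qualitative. Reserve coverslips for DNase, RNase and antibody-omission controls, and for fluorescence in situ hybridization against an eliminated repeat.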